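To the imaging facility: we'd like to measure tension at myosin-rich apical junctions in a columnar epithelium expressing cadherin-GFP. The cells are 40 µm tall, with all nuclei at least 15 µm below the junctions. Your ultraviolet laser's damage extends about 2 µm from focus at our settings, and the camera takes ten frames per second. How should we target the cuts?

Missing the early recoil is a common concern, but your frame rate should capture it. Aiming from a surface label also raises the question of what else lies within the beam's reach, since hidden damage can confound the response. In flat, overlapping epithelia such as the amnioserosa, nuclei sit under junctions, and striking them is associated with outward movement that mimics tension.

That requires a nucleus inside the damaged zone. Yours are at least 13 µm beyond it, so ordinary targeting is appropriate.

Focus on the cadherin signal, record a short baseline, and fire at the junction's midpoint. Track the two vertices, and use their initial separation speed as your relative measure of tension. Your existing line is all you need.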